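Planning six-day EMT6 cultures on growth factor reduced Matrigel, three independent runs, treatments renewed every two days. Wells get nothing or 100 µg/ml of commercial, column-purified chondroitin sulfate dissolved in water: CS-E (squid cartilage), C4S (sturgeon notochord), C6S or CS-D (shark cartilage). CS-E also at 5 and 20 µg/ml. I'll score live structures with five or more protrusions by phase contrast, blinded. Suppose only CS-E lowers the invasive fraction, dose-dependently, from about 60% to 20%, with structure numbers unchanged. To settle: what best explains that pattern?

Let's start with what else enters the well with the sugar. Water from a 10 mg/ml stock would dilute the medium by only 1%. The polymer also binds calcium, but 100 µg/ml is roughly 0.2 mM disaccharide, against typically 1 to 2 mM calcium. The other chondroitins bring the same water and much of the same charge, so neither explains a selective fall from 60% to 20%.

Next we notice that only CS-E comes from squid, so a passenger would track its dose perfectly. Could that be the active ingredient? At 1% contamination we'd have 1 µg/ml at the top dose, enough for something potent. However, it would have to survive the usual proteolysis and column purification, then suppress protrusions without reducing structure numbers. That is possible, but less likely than activity of the main component, whose 4,6-disulfated units bind heparin-binding growth factors and Wnt proteins well.

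Could CS-E simply change the Matrigel? It can bind matrix proteins, but we're adding it to a gel roughly a hundred times more concentrated that already contains heparan sulfate proteoglycan. A large mechanical change is unlikely, and altered ligand presentation would still be CS-E activity.

We'd therefore read this as CS-E itself suppressing invasive protrusions, most likely through sulfation-dependent binding of signalling or matrix proteins. Unchanged structure numbers argue against wholesale killing, and inactive CS-D, also enriched in disulfated units, favours sulfate arrangement over charge alone. The pathway remains open. Losing activity after chondroitinase ABC digestion would confirm the assignment.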